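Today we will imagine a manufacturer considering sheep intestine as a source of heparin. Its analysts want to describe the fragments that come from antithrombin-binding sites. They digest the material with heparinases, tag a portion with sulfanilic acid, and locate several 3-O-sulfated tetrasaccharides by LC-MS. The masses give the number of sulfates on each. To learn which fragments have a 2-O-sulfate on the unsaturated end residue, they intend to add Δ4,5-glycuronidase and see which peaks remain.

Tetrasaccharides bearing a 3-O-sulfate often survive glycuronidase even when their terminal 2-position is free. Counting survivors therefore overcounts 2-O-sulfation. Cleavage supports a free hydroxyl, but survival settles nothing, however well a control digests.

So you test for the sulfate itself. Dilute 100 µL of tagged digest three- to fivefold in 5 mM sodium phosphate, pH 7.0, and give it 20 milliunits of Δ4,5 2-O-sulfatase alone for 24 hours at room temperature. Run an untreated portion and a known 2-O-sulfated tetrasaccharide alongside.

At 265 nm, a 2-O-sulfated peak shrinks while a product grows at another retention time, often on top of an existing peak. That product must be 79.96 Da lighter. A peak that stays put probably has a free hydroxyl.

Then turn to the untagged compounds. Terminal 2-O-sulfation lowers the absorbance maximum near 232 nm by about 2 nm, so measure references of both kinds under identical conditions. Assign the position when enzyme and spectrum agree, and call it tentative when they do not.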